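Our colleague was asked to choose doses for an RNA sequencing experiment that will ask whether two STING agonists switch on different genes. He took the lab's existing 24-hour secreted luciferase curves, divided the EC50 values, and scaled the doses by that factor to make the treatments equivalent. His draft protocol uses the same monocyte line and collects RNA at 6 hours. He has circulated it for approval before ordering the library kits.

Repeat both full titrations at 6 and 24 hours before fixing any dose. The scaling factor came from a day's accumulated luciferase, which gives a slow agonist time to catch up. At 6 hours, that factor could be wrong by tenfold or more. The slower compound would then be underdosed, and weaker stimulation could pass for a distinct gene program.

Allow for a 100-fold movement in the dilution range. If the early signal cannot define both plateaus, move that reading and the RNA collection later. Divide each compound's early EC50 by its late one, and compare the logarithms of these shifts across independent experiments. Similar shifts support one factor within this window. Different shifts call for more time points and a factor labeled with its hour.

Next, dose each agonist at its EC80 for the collection time and track STING phosphorylation against a loading control through the first several hours. If one lags, collect RNA at several times, because differences in a single sample could reflect onset alone.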